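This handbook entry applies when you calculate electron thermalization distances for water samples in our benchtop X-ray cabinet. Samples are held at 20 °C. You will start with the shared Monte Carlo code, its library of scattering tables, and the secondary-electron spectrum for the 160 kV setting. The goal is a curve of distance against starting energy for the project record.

The customary setup uses amorphous-ice elastic values with isotropic deflection, but this randomizes direction too slowly in liquid water and exaggerates distances, chiefly below 20 eV. Multiplying the values can fix one energy range while leaving others wrong.

1. Below 100 eV, select liquid-derived elastic mean free paths, because this choice matters most. Calculate σ_el = 1/(nλ_el), where n is 33.4 nm⁻³. Keep ice data for vibrations.
2. Invert the cumulative distribution of the accompanying (dσ/dΩ)sin θ for θ, and pick azimuths uniformly. Scattering favors forward angles, so pairing this σ_el with isotropic deflection would turn electrons too quickly.
3. Compare σ_el(1 − ⟨cos θ⟩) with the liquid momentum-transfer cross section to catch mismatched tables.
4. Test against photoinjection distances below 2.5 eV and the 7–8 nm root-mean-square radiolysis separation, first at 8–14 eV and then with the cabinet spectrum. Outcomes vary between labs, so confirm both yourself.
5. If 5–15 eV distances stay long, try ending tracks locally through transient anion capture. Report both versions, because that mechanism is unproven.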